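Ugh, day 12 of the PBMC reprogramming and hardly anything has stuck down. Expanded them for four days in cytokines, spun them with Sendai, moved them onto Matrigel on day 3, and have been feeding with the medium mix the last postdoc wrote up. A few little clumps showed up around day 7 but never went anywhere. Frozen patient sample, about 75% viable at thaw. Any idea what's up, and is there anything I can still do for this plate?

Most likely too few healthy, dividing cells came through the thaw. Still, colonies can take until day 21, so keep the plate.

1. Check the inherited recipe against the kit manual, since an early switch or leftover inhibitors could stall clumps. Usually it's cytokine-free blood medium from day 3, transitioning to iPSC medium on days 7 to 8. Use fresh E8 or mTeSR now.
2. Feed gently, and spin any viable floaters onto fresh Matrigel with 10 µM Y-27632 overnight.
3. Stain a spare well for Sendai. Negative cells suggest failed delivery.

If nothing grows by day 25 to 28, restart with dead cell removal and 8 to 10 days of erythroblast expansion, transducing once numbers rise. Include healthy donor cells to distinguish sample trouble from protocol trouble.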